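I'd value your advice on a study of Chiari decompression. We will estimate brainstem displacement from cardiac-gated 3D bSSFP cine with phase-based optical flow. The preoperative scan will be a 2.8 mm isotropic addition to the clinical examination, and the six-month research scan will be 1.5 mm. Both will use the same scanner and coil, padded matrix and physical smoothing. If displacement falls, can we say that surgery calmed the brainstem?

People will ask about hardware differences between clinical and research visits, but using one scanner and coil answers them.

The difficulty is that before and after are seen at different levels of detail, through an estimator that treats intensity change as movement. It is natural to think that a blurrier view averages motion away. Yet this calculation is a ratio of temporal change to spatial gradient, which blurring need not reduce, and a voxel shared by two substances may brighten and dim for reasons other than a shift.

At 2.8 mm, much of the brainstem's edge shares voxels with cerebrospinal fluid. Your baseline is the measurement likely to be too high, so even an operation that did nothing could seem successful.

You could not attribute the fall to surgery. With this technique, acquisition coarser than about 1.8 mm can inflate displacement, and matching the matrix and smoothing does not prevent it. The partial volume explanation remains unproven, and no correction factor exists to rescue the baseline afterwards.

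Book the 1.5 mm sequence for the preoperative visit too. If the clinical slot is too short, choose one resolution no coarser than 1.8 mm for both visits, and freeze the analysis settings. Repeat that scan in a few patients before surgery, so you know how large a fall must be to exceed ordinary rescan variation.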